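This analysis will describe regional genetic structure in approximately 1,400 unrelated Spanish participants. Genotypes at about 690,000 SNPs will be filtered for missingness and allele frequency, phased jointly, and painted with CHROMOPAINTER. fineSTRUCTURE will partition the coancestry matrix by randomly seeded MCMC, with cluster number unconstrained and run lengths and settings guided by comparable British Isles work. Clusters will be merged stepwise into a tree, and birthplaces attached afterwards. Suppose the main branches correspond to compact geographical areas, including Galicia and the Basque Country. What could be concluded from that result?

The partition comes from a randomly seeded search through an enormous number of possible groupings, and run lengths borrowed from another dataset do not guarantee convergence. A poorly mixed chain could retain some features of its starting point. For that to undermine the result, however, the search would have to produce the main geographical branches without support from the genotypes.

It has no means of doing so. Birthplaces play no part in phasing, painting, clustering or tree building, so groups created by an arbitrary start would be scattered across the map. Among 1,400 people, they would not gather by chance in Galicia and the Basque Country. Incomplete mixing is more likely to alter the exact number of small clusters, or the placement of borderline individuals, than the broad divisions carrying the strongest coancestry signal. Agreement with geography is therefore independent evidence that those divisions are real.

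The result will be read as showing regional genetic structure in Spain: people born in the same area share more haplotype segments with one another than with people from elsewhere, enough for regional groups to be recovered from genotypes alone. Galicia and the Basque Country will be reported as distinguishable groups, consistent with historically local marriage and limited movement between regions. Because haplotype methods detect subtle differences, these groups may still differ only slightly in allele frequencies. The tree will be presented alongside the birthplace map as a summary of their relative genetic similarity.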